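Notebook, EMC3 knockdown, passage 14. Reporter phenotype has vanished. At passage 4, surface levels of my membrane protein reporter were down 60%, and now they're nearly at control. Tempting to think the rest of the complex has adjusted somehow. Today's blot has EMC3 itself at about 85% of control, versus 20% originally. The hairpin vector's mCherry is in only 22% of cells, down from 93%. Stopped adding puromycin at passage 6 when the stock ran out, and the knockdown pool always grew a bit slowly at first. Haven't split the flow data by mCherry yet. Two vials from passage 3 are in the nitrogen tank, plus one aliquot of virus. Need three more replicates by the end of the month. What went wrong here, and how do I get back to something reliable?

My pool was almost certainly overgrown by cells lacking or silencing the vector once puromycin stopped. If 22% of cells have 20% EMC3 and the rest are normal, the blot should read about 82%, which matches. I don't need to invoke compensation.

- Today I'll gate the existing flow data on mCherry, expecting the positives to retain the phenotype, and order puromycin.
- I'll thaw one passage 3 vial alongside matched controls, reselect after 24 to 48 hours, and freeze spares early.
- Once mCherry exceeds 90% and the blot confirms knockdown, I'll run three replicates on separate days within about four passages, always gating on mCherry.

If the thaw is poor or puromycin is late, I can sort positives from the current pool. The second vial and virus stay in reserve.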